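In a buffer containing 0.75% CHAPS, at least one scaffolded trimer of the ancestral (Wu-1) SARS-CoV-2 receptor-binding domain melts at about 37 °C. The same protein reportedly melts at about 49 °C in buffer that apparently lacks this detergent. Borrowing that published value makes a 37 °C hold look safe, yet nanoparticles assembled from these trimers start losing receptor binding within a week at 35–40 °C in the CHAPS buffer.

**Is the detergent responsible?**

CHAPS could be lowering the melting temperature, but this is unproven. Differences in measurement method, protein batch or other buffer conditions could explain part or all of the gap. Detergent results also differ between labs, in direction as well as size, and are too sparse to call this gap typical or exceptional. CHAPS raises the melting temperature of at least one protein, while several other mild detergents lower that of another, so check your own case.

**What temperature should I use?**

Hold ancestral-strain nanoparticles in 0.75% CHAPS at 22–27 °C rather than 35–40 °C. At 22–27 °C, or refrigerated at 2–8 °C, they keep their binding and size for four weeks, whatever explains the low melting point. For free trimers, 25 °C is the first thing to try, although their stability there is unproven. Do not assume that 28–34 °C is safe.

**Does this carry over to variants or other proteins?**

It does not carry over to every variant. Nanoparticles of at least one unstabilised variant degrade at 22–27 °C and aggregate even at 2–8 °C. The stabilising mutations Y365F, F392W and V395I together raise the melting temperature by about 5 °C, but variant nanoparticles carrying them still lose binding over time, especially at 35–40 °C. For other proteins or buffers, start from your own melting curve.

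**How do I check my own sample?**

Melt one batch in your final formulation, with and without detergent, in the same run, following tryptophan fluorescence from 20 to 95 °C. Fluorescent detergents such as Triton X-100 can mask this signal. If the protein melts lower with detergent, hold below the point where that curve begins its transition, or reduce the detergent if solubility allows. If it melts at the same temperature or higher, the detergent calls for no extra cooling, but still stay below the onset of melting.

**How do I know the hold is working?**

Compare receptor binding with a reference stored at −70 °C throughout the hold, since binding can fall weeks before aggregates show. If binding stays level, keep that temperature. If it falls, go colder.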